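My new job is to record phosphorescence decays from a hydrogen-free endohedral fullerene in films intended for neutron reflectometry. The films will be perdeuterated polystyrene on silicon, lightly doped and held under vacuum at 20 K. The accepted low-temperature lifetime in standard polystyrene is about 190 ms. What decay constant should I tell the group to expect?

This is a state that empties very slowly, placed in a host unlike its reference host. Since competing decay rates add, small losses to the host become visible whenever everything else is slow.

My starting rate is about 5.3 s⁻¹. If the polymer's hydrogens account for 1 s⁻¹ or so, quoting 190 ms would be an underestimate, and we might reject a good film as anomalous.

In frozen toluene, solvent deuteration alone can make a hydrogen-free triplet last about a third longer, probably by weakening vibrational energy loss. For polystyrene, that is only a suspicion. I will tell the group to allow for 250 to 270 ms without promising it. Then I will record at least 1.4 s of decay, with flashes 3 s apart, from identically prepared ordinary and deuterated films. The difference between their reciprocal lifetimes should show whether the polymer's isotopes matter.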